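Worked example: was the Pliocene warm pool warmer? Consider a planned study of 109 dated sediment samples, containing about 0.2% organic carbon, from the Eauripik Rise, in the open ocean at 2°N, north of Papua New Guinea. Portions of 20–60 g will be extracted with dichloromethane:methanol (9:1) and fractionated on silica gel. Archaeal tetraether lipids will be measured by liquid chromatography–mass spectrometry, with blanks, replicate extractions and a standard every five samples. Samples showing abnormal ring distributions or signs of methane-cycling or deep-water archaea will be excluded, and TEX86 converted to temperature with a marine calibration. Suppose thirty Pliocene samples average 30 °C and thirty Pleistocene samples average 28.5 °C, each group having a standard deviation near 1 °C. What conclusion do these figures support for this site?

What I am really measuring is the relative abundance of ring-bearing archaeal lipids, which shifts with growth temperature. On a common logarithmic calibration, 1.5 °C corresponds to roughly 0.04 in TEX86, well above normal analytical scatter. The standard error of the difference is about 0.26 °C, so with no underlying change I would expect the means to agree within about half a degree.

Could something else supply that shift? Methane-cycling and deep-water archaea are screened for, which leaves me wondering about soil lipids from New Guinea, given the low organic carbon. If soil and marine indices differed by roughly 0.15, the soil share of these lipids would have to change by about a quarter of the total between epochs. That is unlikely on an open-ocean rise hundreds of kilometres offshore, and branched tetraethers in the same extracts would offer an easy check. Low carbon mainly limits yield, which the large portions address, while degradation affects these similar molecules fairly evenly.

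Then I consider the calibration, since 30 °C is near the top of the modern range and the index becomes less sensitive in warm water. A flattening response would tend to hide warming rather than invent it. Calibration uncertainty of a few degrees matters for the absolute temperatures, but much of it is shared by samples from one site and cancels in the difference. Erasing the contrast would require a sustained change in the depth or season of production, and nothing here points to one.

I conclude that the figures support a warmer Pliocene upper ocean at this site, by about 1.5 °C relative to the sampled Pleistocene, with a sampling interval of roughly 1 to 2 °C at 95% confidence. The exact magnitude depends on the calibration, and the direction is more secure than the absolute value of 30 °C.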